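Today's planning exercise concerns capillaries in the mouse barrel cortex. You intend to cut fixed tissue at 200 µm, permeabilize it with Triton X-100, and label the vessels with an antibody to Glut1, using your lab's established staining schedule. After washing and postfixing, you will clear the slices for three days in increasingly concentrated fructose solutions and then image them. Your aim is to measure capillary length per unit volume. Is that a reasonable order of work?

Notice that the clearing agent is sugar, and that it comes after the antibody. Fructose makes tissue transparent by matching refractive indices, without stripping out the lipids.

Why does that matter? Some of you will know that three days of clearing can be too many. When 500 µm mouse cortex is embedded in acrylamide and cleared in the detergent SDS at 37°C, a subsequent 18-hour Glut1 stain penetrates less after three days than after two. Not every lab gets that result, so people using that preparation should start at two days and compare brightness and staining depth across clearing times.

The detergent treatment might harm the antibody's binding sites, or it might slow the antibody's journey inward. But look at our slices. They never meet SDS, and the antibody has already arrived, bound and been fixed in place before clearing begins. Neither explanation has anything to act on.

So give the fructose its three days, collect your stacks, trace the capillaries, and divide their length by the imaged volume.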